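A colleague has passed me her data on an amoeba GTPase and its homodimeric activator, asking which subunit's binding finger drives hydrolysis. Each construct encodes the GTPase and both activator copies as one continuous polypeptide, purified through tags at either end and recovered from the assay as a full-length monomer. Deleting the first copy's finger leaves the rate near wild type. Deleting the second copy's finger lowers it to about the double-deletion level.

My first thought is whether the active mutant could be getting help. That can happen when one subunit is a separate chain: losing a partner contact loosens the complex, the unmutated chain leaves, and it forms wild-type dimers that may cover for the deletion.

Here, though, both copies belong to the same polypeptide, which is still whole and monomeric after the reaction. There is no separate subunit to release, so there is no source of free wild-type dimer. I can read these rates in the ordinary way.

I will normalize to protein concentration and calculate (single deletion − double deletion)/(wild type − double deletion) for each mutant, carrying through the uncertainty from her replicates. A value near one means the remaining finger supports the finger-dependent activity, and a value near zero means it does not.

Her first deletion falls near one and her second near zero. I will tell her that, in this construct, the second copy's finger drives the stimulation and the first copy's finger is dispensable for hydrolysis, and then I will make the figure.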